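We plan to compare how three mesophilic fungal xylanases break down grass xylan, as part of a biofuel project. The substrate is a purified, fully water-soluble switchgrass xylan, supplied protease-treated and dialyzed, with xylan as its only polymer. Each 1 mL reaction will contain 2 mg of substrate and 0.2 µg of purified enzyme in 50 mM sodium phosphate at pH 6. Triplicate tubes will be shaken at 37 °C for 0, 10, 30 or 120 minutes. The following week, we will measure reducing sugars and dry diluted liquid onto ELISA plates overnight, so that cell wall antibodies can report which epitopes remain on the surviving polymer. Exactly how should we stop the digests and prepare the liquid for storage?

Your stop needs to inactivate the enzymes while preserving both reducing ends and antibody epitopes. Brief boiling is the natural choice, provided nothing in these samples makes heat misleading.

Heat could extract fresh polymer from cell wall solids, but your substrate is already fully dissolved and contains only xylan. Coagulating protein could carry polymer out of solution, but the substrate is protease-treated and each tube holds just 0.2 µg of enzyme. Heat could also strip substituents or damage reducing ends, but that mainly requires alkali, stronger acid or prolonged cooking, and ten minutes at pH 6 is mild.

Surviving enzyme would matter, because digestion could resume while the ELISA plates dry overnight. Mesophilic fungal enzymes should unfold well below boiling, although some small xylanases can partly refold, so a slight risk remains.

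The alternatives offer no advantage. Alkali would remove ester groups and could alter epitopes, acid could release arabinose, and ethanol precipitation or ultrafiltration would separate the products by size. Freezing alone would only pause digestion.

Use the ordinary heat stop. At each time point, put the tightly closed screw-cap tubes straight into a boiling water bath for ten minutes. For time zero, add enzyme to substrate that is already in the bath and heat it for the same period. Cool on ice, spin briefly to collect condensation, and mix well. Divide the whole liquid into separate aliquots for the two assays and freeze at −20 °C. The following week, thaw each once, warm to room temperature and mix thoroughly before diluting.

As a single precaution, include an identically treated enzyme-free sample, whose ELISA signal should match time zero if the enzymes stay inactive. I expect it will, and I am confident that this will preserve your time course for both measurements.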